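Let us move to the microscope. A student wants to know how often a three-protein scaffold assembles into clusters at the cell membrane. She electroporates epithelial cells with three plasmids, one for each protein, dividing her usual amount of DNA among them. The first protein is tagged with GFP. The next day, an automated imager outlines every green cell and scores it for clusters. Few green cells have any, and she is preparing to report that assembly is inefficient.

Her denominator probably includes many cells that never made all three proteins. Getting plasmids into a cell does not ensure that each is expressed. Even with premixed lipofection, only about half of expressing cells may show all three, and after electroporation it can be a fifth or fewer. The evidence for those sizes is narrow, so she must measure her own cells.

She should put a distinct, bright reporter on each plasmid. Wells transfected with one plasmid apiece let her correct bleed-through. Three more wells, each missing one plasmid, set the threshold for the missing color. She then has the software select live, individually outlined cells above all three thresholds, and scores clusters within that group. She should report any-positive and all-positive fractions separately, and score partial and negative cells for comparison.

If complete cells are scarce, she can pilot a full dose of each plasmid against her fixed total, comparing yield, brightness and toxicity. That may help with electroporation, although it generally fails with lipofection. Either way, she can judge assembly only in cells that show all three colors.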